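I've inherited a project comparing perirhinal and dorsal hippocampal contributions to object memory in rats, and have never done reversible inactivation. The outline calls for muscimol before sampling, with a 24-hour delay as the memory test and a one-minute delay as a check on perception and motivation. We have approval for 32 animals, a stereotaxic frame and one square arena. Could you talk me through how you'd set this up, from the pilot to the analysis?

I'd use four rats for the pilot and 14 per region, each tested with muscimol and saline at both delays.

1. Check in the pilot rats that objects are equally attractive and that novelty preference survives 24 hours, then use them to confirm dose and placement.
2. Implant bilateral guides. Starting targets from bregma, in mm, are AP −3.8, ML ±2.5, DV −3.0 for hippocampus and AP −5.5, ML ±6.6, DV −7.0 for perirhinal cortex. Check your atlas and allow for injector projection.
3. After a week's recovery, habituate to the arena and mock infusions for three days.
4. Start with 0.5 µg in 0.5 µl per side over two minutes, leaving injectors another minute. Halve the dose if rats become sluggish.
5. Begin five minutes of sampling 20 minutes later, and test for three minutes. Space sessions at least 72 hours apart with new objects, counterbalancing order and side.
6. Score blind, verify placements and calculate novel minus familiar exploration over their total. Run a region by drug by delay mixed ANOVA, and compare sampling times too.

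Expect a clearer perirhinal deficit. An object location test makes a good positive control for hippocampal inactivation.

Dorsal hippocampal muscimol can impair recognition even at one minute, so a deficit there need not mean poor perception or motivation. This varies between labs, so check it against your own saline sessions, and judge motivation from sampling time and locomotion.

Muscimol is still active at the one-minute test and lasts into consolidation, so add post-sample infusions if you need to isolate encoding.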